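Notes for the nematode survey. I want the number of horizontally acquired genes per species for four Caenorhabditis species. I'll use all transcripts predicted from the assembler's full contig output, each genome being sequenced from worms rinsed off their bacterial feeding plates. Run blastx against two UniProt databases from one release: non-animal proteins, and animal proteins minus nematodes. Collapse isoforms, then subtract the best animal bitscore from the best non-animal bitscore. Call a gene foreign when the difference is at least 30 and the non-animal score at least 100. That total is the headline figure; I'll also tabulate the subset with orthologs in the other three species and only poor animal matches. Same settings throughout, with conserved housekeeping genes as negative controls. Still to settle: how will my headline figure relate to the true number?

Consider the worm just before extraction. It has been pumping bacteria into its gut continuously, and more cling to its cuticle. Rinsing removes much of the lawn, but the worm settles in the tube still carrying cells and partly digested DNA. At lysis, that DNA joins its own. Even a small bacterial fraction can assemble well, because a bacterial genome is roughly twenty times smaller.

Your full contig output therefore probably includes bacterial contigs. Their predicted genes will match non-animal proteins almost perfectly and readily pass both thresholds. One feeding strain carries about 4,000 genes, so even partial recovery could rival or swamp a true count plausibly in the tens to low hundreds.

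The housekeeping controls will still look clean, since they really are worm genes. The ortholog subset is also vulnerable, because four species eating the same bacterium can share the same contaminants.

Expect the headline to overestimate the true number, possibly severalfold, despite missing some ancient, diverged transfers. Before counting, screen contigs by coverage, GC content and identity to bacterial genomes, especially the feeding strain. Then require read-supported linkage of each candidate to unambiguous nematode genes, with spliceosomal introns as further evidence. Report the unscreened total only as candidates.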